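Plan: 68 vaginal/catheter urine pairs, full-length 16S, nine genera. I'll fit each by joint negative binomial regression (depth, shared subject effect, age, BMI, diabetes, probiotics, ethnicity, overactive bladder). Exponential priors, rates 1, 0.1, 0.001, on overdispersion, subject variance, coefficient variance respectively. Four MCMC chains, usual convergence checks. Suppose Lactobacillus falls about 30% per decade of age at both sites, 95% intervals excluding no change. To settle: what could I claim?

A 30% fall per decade is a log coefficient of about −0.36, so I would first ask whether your priors could produce it. Those rates give prior means of 1 for overdispersion, 10 for subject variance and 1,000 for coefficient variance. With zero-centred coefficients, any shrinkage should mainly weaken the effect. The other priors could alter interval widths, which matters if an interval barely excludes zero, but they are unlikely to create this slope in 68 women.

The more consequential issue is what adjusting for depth cancels. It removes differences in sequencing effort, but not in bacterial load, which need not be constant with age. Your slope amounts to about a threefold fall in read share over thirty years. Unchanged Lactobacillus numbers within a threefold larger community would give the same result, and loads at these sites vary by far more than that. In low-biomass catheter urine, a falling load could also increase the share taken by reagent contaminants, which extraction blanks would help reveal. Agreement between sites does not cancel this, because both measurements are proportions from the same women.

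Older and younger participants also differ in menopausal status and oestrogen use, neither of which is in your model. Oestrogen supports the glycogen-rich epithelium that favours lactobacilli, so a step at menopause could account for much of an apparently smooth slope. The subject effect will not remove it, since that term is assumed independent of age.

You could claim that, in this cohort, older age is associated with lower relative abundance of Lactobacillus in both vaginal and catheter urine samples, by about 30% per decade after adjustment for your listed covariates. Give both credible intervals and say that nine genera were examined. A claim about absolute numbers would need qPCR or a spike-in, one about ageing independent of menopause would need hormonal data, and one about decline within individual women would need follow-up.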